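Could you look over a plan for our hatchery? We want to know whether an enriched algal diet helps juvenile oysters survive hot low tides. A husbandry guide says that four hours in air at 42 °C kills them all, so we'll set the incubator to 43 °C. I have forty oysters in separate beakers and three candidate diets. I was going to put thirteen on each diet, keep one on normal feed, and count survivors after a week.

Choose your best diet and randomize twenty oysters to it and twenty to normal feed. The guide's claim could trace back to one animal, and an extra degree does not confirm it. If half survive regardless, your lone control still dies half the time, making three useless diets look protective.

Ask how many comparable oysters were tested. With n deaths out of n, the one-sided 95% ceiling on survival is 1 − 0.05^(1/n), which is still 63% for three. Until plenty of normally fed oysters have consistently died in your incubator, budget for control survivors.

The number per group is roughly 16p(1 − p)/d² + 2/d, with p the average survival and d the difference sought. Twenty gives about 80% power to separate 80% from 30% at two-sided 5% significance. Smaller gains need more oysters.

Heat both groups together, report both counts, and compare them by Fisher's exact test. Decide now on a gill injury score for both groups, since an oyster that closes normally may still be damaged.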